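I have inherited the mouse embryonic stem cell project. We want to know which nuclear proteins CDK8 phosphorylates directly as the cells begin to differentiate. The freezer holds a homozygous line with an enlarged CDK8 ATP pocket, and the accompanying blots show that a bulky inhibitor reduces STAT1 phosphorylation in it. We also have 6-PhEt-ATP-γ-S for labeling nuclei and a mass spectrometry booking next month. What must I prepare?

I should express extra tagged, analog-sensitive CDK8 in this line and confirm that it binds cyclin C. Those blots prove inhibition, but the native amount might label too little to reveal even familiar targets. The evidence for adding kinase is limited, so I will test the unsupplemented line alongside it. If that gives strong specific labeling and known substrates, I can drop the construct.

First I will immunoblot for increased CDK8, immunoprecipitate the tag and probe for the cyclin. Then I need at least two replicates of about 1 mg of nuclear protein each. My negative controls will be wild-type nuclei with analog and overexpressing nuclei with ordinary ATP.

I will swell the cells for 15 minutes on ice in 10 mM HEPES pH 7.4, 10 mM KCl and 2 mM MgCl₂ with protease inhibitors. After douncing, I will spin through 30% sucrose at 1,000 × g for 10 minutes and wash three times. The nuclei go into 2 mL of that buffer plus 0.5 mM MnCl₂ and 100 µM analog, with no competing ATP or GTP. They rotate at 30°C for two hours before I pellet them. I don't know which conditions are critical, so I will keep them all.

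Next I will treat aliquots with p-nitrobenzyl mesylate and blot for thiophosphate ester. I want a clear gain from the extra CDK8 before digesting and enriching for mass spectrometry. A site counts only if it appears in every replicate and no negative control, and I will look for established substrates among the survivors.

Excess CDK8 could label things it normally ignores, so I need phosphoproteomics of inhibitor-treated cells at endogenous levels too. CDK19 might compensate, which argues for including a CDK8/19 inhibitor. I will confirm the important hits with purified kinase and draw no conclusions from missing proteins.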